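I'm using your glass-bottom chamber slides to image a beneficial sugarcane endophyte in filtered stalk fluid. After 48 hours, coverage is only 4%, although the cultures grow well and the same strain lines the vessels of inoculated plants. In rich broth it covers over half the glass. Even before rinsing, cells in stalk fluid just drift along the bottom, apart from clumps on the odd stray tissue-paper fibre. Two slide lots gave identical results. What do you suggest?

The likeliest explanation is that, in stalk fluid, your strain attaches to plant wall material and has little affinity for bare glass. Those tissue fibres are the clue, as they are mostly cellulose, a major component of vessel walls. Good growth, drifting before the rinse and matching lots argue against starvation, washing losses or faulty slides.

I'd give the cells a plant-like surface, comparing these in duplicate chambers:

- Add a few autoclaved lens tissue or filter paper fibres, held under a coverslip fragment. This is the quickest test of the idea.
- Coat the glass with carboxymethyl cellulose conjugated to dopamine, which anchors it. Allow about a week to make and dialyse the conjugate, using the coupling reagent DMTMM. Dissolve it at 20 mg/mL in water, add 20 µL of 1 M NaOH per mL, coat overnight at 37°C and rinse three times. This can raise a xylem bacterium's coverage in sap severalfold, though your strain may respond differently.
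- Dry a thin layer of roughly 0.1% cellulose nanofibril suspension onto the glass, for another flat surface on which to measure coverage. A poly-L-lysine undercoat helps it stay put, but needs its own control because it also binds bacteria.
- Use thin, sterile longitudinal sections of sugarcane stalk, which also supply lignin and hemicelluloses.
- Keep bare glass in stalk fluid and in rich broth as your reference conditions.

Inoculate washed cells at an OD600 of about 0.05 and image at 4, 24 and 48 hours, before and after a gentle rinse. Use a fluorescent tag or SYTO 9, with uninoculated controls for background, since crystal violet and calcofluor both stain cellulose. Score coverage per area of the test surface across at least five fields per chamber.

If either film is colonized while uncoated glass stays bare, adopt it as your routine surface. If only the stalk sections work, the cells probably need another wall component, so use sections. If fibres work but the films don't, try glass wool alongside them to see whether clumps are simply being trapped.

Should attachment be poor everywhere, look next at the fluid. Sugar-rich stalk fluid can acidify considerably during growth, so check its final pH and try replacing it every 12 hours. The fallback is to inoculate short stalk segments and section them afterwards, using the chambers for imaging.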